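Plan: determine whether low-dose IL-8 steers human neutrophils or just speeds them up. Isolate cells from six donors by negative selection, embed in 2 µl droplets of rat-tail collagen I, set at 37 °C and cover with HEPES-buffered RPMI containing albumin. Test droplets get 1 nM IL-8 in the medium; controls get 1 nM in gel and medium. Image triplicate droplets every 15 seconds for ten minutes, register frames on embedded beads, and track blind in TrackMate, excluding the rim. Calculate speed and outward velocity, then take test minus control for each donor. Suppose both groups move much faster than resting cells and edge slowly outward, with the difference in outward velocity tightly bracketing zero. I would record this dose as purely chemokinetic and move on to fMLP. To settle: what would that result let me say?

The subtraction isolates steering only if test cells experience a gradient and control cells do not. Both conditions depend on what happens to IL-8 after it is added.

In test droplets, IL-8 diffuses inward over distances of a millimetre or less. A rough estimate puts substantial equilibration at several minutes to a few tens of minutes, so a gradient could exist during imaging, although it would be fading and partly vertical. The increased speed shows that chemokine reaches the cells, which makes severe adsorption or inactivity unlikely. Bead registration deals with gel drift, and excluding the rim reduces edge artefacts.

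The control is more troublesome, because it is uniform only when mixed. Neutrophils bind, internalize and degrade IL-8. A 2 µl droplet at 1 nM holds roughly a billion molecules, while ten thousand cells, as an illustrative loading, would carry several hundred million receptors. Uptake during gel setting and imaging could therefore deplete the interior while the surrounding medium replenishes the edge. Control cells would then have their own outward gradient. Both groups could be steering, and subtraction would cancel the very response being sought.

The shared outward movement fits this explanation, though it does not prove it, since random spreading or aligned collagen could also contribute. A tight interval around zero shows only that the two arrangements produce similar drift. Cell density is unstated, so depletion cannot be dismissed.

The result would support saying, with good confidence, that 1 nM IL-8 increases speed and that the two arrangements give similar outward velocity. Calling the dose purely chemokinetic carries a substantial risk of missing real chemotaxis. Before moving to fMLP, make one change: repeat the comparison with sparsely seeded cells in a collagen chamber whose reservoirs maintain either a horizontal gradient around 1 nM or uniform 1 nM. Movement up the gradient would demonstrate steering, whereas faster movement without directional bias would make the chemokinetic reading much more credible.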